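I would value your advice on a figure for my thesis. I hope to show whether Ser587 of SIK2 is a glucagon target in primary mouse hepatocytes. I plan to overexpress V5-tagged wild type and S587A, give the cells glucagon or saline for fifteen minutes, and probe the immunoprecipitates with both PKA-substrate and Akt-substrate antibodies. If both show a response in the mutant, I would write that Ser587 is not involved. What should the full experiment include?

Each of those antibodies detects several sites on SIK2 overexpressed in hepatocytes, so the glucagon-induced band survives single substitutions and disappears when three or four are combined. Expect S587A to respond on both blots. Their agreement cannot exclude Ser587.

Keep it on your list, and map the other responsive residues by mass spectrometry of SIK2 from saline-treated and glucagon-treated cells. Make combined alanine mutants of those sites, with and without S587A. Blot them beside wild type and the singles under both treatments, keeping expression near the endogenous level. Divide each phospho-signal by recovered V5 signal, subtract saline from glucagon, and look for the set that reduces this difference to background.

Confirm the sites separately on endogenous SIK2, using site-specific antibodies validated against their alanine mutants. This matters especially for your residue, because glucagon increases Ser587 phosphorylation on overexpressed SIK2 but gives no consistent increase on the endogenous protein.

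Build the figure around the combined mutants and the endogenous blots, and call a residue a physiological glucagon target only if it responds on the endogenous protein.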